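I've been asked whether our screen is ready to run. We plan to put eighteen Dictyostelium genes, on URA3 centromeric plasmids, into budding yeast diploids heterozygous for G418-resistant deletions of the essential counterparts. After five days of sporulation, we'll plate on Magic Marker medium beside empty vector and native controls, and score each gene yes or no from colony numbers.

Every "no" would mean only that I couldn't distinguish a sample from its background. Small real effects look like that too, and a strong control doesn't reveal how small an effect I can see. Stray colonies could thus conceal a working amoeba gene. That is probably one reason this plating can miss about a third of true rescue, including partial cases, though even native genes get missed. Other labs report mixed results, so I need to check ours.

The plan is ready once we add tetrad dissection for every negative or doubtful construct, with both controls. I'll budget for at least nine genes, starting with twenty tetrads each on nonselective medium and continuing to about fifteen plasmid-bearing wild-type spores. After a week, I'll count small or third survivors as rescued if they resist G418, grow without uracil and fail on 5-FOA.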